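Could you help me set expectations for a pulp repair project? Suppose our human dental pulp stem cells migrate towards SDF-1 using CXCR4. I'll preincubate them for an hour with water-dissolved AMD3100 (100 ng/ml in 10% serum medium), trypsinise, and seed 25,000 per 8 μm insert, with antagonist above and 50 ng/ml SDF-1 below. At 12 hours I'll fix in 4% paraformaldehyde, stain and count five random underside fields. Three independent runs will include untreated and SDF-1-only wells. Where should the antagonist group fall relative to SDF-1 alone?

Let's put the doses on the board first. AMD3100 at 100 ng/ml is roughly 125 to 200 nM, depending on the salt form, against about 6 nM SDF-1. That should inhibit CXCR4 substantially, though perhaps incompletely. Trypsinising removes the preincubation medium, but we supply the drug again above the membrane. Some will diffuse into the lower well over 12 hours, softening the block.

Could AMD3100 simply make the cells poor movers? That error wouldn't cancel, because only one group gets the drug. However, to mimic a block it would have to remove much of their general motility, and this selective antagonist is ordinarily tolerated at many times our dose. Dampening responses to the cells' own SDF-1 might lower the baseline slightly, which an antagonist-only insert would show.

What else differs between the groups? The added water is negligible. Trypsin can clip surface CXCR4, but all groups share that treatment and have hours to recover. Serum drives migration itself, so it cancels provided we give the controls the same preincubation and the same serum levels above and below.

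We should therefore expect the antagonist group to fall clearly below SDF-1 alone, towards the untreated count and probably somewhat above it. It won't approach zero, because basal migration continues. Purely for illustration, if untreated wells gave 40 cells per field and SDF-1 gave 100, roughly 50 to 70 would be unsurprising.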